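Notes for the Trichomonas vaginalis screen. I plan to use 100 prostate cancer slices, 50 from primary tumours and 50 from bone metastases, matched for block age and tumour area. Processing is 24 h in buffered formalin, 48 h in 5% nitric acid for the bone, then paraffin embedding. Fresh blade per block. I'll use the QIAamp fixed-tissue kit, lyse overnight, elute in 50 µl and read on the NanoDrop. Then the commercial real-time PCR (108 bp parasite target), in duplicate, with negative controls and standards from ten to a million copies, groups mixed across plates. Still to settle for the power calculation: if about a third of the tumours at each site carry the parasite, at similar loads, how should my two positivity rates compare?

The PCR needs template that is intact across all 108 bp. Buffered formalin cross-links and fragments DNA, but after 24 h of fixation a target this short usually survives, and both groups share that step. Only the bone goes into nitric acid. At 5%, that is roughly molar strong acid, which strips purines from DNA and leads to strand breaks. After 48 h, I should expect very little amplifiable DNA, whether human or parasite. Overnight lysis and column purification cannot repair it.

So my two rates will not match, even if the true prevalence does. The primaries should come out near a third, about 17 of 50, or somewhat fewer if loads are low. The bone metastases should come out far lower, possibly at zero. That would look like a convincing biological difference, produced entirely by processing.

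None of my current checks would reveal it. The NanoDrop reads absorbance from degraded DNA as well as intact DNA. The standards never meet the acid, the negative controls only detect contamination, and matching blocks or mixing plates cannot balance a treatment that is given to just one group.

There is no point in running the power calculation on this design, since more samples would only make the false difference more significant. I need to decalcify in neutral EDTA instead, or use soft tumour taken from the metastases before decalcification. I will also amplify a human single-copy target of about 110 bp from every extract, add a spike to check inhibition, and score failed samples as unevaluable. If only acid-treated blocks exist, I will try the human target on a handful first, expecting most to fail.

Once both groups yield comparable amplifiable DNA, I can assume about a third positive at each site and power the study for the smallest difference worth detecting.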